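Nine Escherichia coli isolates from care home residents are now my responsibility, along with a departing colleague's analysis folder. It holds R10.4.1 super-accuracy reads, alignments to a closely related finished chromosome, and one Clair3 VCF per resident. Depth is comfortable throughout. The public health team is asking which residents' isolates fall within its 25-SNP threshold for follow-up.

First I'll look for `--haploid_precise` in the commands. It can quietly erase sound SNPs wrongly tagged heterozygous, and these VCFs cannot point me to sites erased everywhere. Simply keeping heterozygous calls would trade a few omissions for many false positives. Instead I'll add PACU, combine both callers' filtered positions, and genotype each resident's isolate from read counts, leaving ambiguous bases as N. I won't mask repeats that long reads place uniquely at typical depth. The mapping approach can stay, subject to Illumina validation, with polished assemblies checking pairs near 25.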